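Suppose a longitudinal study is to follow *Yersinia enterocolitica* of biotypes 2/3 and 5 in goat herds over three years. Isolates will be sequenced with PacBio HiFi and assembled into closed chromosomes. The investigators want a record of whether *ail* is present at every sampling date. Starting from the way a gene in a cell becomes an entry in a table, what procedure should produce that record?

A database screen reports a gene only when four conditions hold. The isolate must carry it, the assembly must contain it, the search must match it to a reference above the cutoffs, and the match must reach the table under the expected name. A blank means that at least one condition failed. It means absence only if the last three are secure.

Closed, accurate chromosomes take care of the second condition, but do nothing for the third or fourth. This matters because ABRicate with one VFDB version, at 80% identity and 60% coverage, misses *ail* in collection after collection of carriers from biotypes 2/3, 4 and 5. An overly divergent reference, or an indexing, naming or output fault, could be responsible, though neither has been demonstrated.

Those last conditions depend on the particular gene and its particular form. Hits for other genes therefore cannot secure them. Nor can *Y. pseudotuberculosis*, whose *ail* is detected in everyday use. The procedure follows from this.

1. Reach the gene by a different route. Annotate each assembly with Bakta 1.10.1 and extract *ail* with a script, an approach that restores carriers missing from the screen's table.

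2. To justify screening alone, test it where the first condition is already known. Pass independently confirmed carriers of every surveyed lineage, and one non-carrier, through the pipeline exactly as it stands.

3. Retain the screen for those lineages if all carriers yield *ail* and the non-carrier does not. If a carrier yields *ystA* or other expected genes without *ail*, the chain has broken at an unidentified point, so annotate. Troubleshoot any other outcome.

4. Attach the method, software and database versions, thresholds and control outcomes to the calls. Write unvalidated blanks as "not detected by the screen; carriage undetermined."

A break in this chain only removes entries. Accept strong, full-length hits, and build the herds' record of absences from annotation.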